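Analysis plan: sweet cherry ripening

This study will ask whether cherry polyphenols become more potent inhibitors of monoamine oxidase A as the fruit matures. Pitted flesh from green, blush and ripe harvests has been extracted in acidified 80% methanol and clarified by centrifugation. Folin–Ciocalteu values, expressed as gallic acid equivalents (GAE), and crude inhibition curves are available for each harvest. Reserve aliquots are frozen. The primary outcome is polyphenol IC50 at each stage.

The conventional analysis would compare crude IC50 values in GAE, which credits all inhibition to polyphenols. However, apple extracts prepared this way retain thaumatin-like protein, and that fraction inhibits monoamine oxidase A. If cherry behaves similarly, changing protein content could resemble changing polyphenol potency. Evidence is confined to one apple cultivar in vitro, so we will check every stage directly.

1. We will run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE with Coomassie staining and a sample-buffer control. The apple protein appears near 33 kDa, but cherry may differ. Any identification will require mass spectrometry.

2. We will measure protein by Bradford and compare it with band intensity, because polyphenols distort that assay.

3. Where protein is present, we will apply 1 mL to a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. We will monitor 280 nm, provisionally expecting protein near 0.6 column volumes.

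4. Collection will extend beyond 1.3 volumes because polyphenols adsorb to the resin. A final pool will be eluted with 1 mL of 1 M NaOH and promptly neutralised to limit degradation.

5. Polyphenol pools must show no protein band before testing. Their GAE will be measured again and recovery recorded.

6. Crude extract, protein fraction and polyphenol pools will be assayed against matched buffer blanks. Protein IC50 will be given in protein units. The primary comparison between stages will use the IC50 values of corresponding protein-free pools, in GAE.

7. We will estimate the protein's share of activity as crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50, with the IC50 values in µM GAE and µM protein respectively. This assumes additivity, which may fail, so it will not be used to correct crude results.

The report will acknowledge that bound polyphenols could contribute to any activity in the protein fraction.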